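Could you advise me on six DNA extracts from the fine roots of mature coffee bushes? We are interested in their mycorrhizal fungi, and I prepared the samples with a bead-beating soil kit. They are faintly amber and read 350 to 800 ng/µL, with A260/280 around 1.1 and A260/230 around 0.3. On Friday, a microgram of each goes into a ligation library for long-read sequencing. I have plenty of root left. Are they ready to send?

The usual approach is to reject extracts with such ratios, and its flaw is that absorbance does not measure enzyme inhibition. That matters in endpoint PCR for a short, multicopy target, where heavily diluted soil-kit extracts often amplify anyway. Your library, however, needs a microgram of DNA, so you cannot dilute the contaminants away, and they can impair library preparation and sequencing. Follow the usual rule. Clean up or re-extract, aiming for A260/280 near 1.8 and A260/230 near 2.0. Then measure the DNA by fluorescence and check fragment length before sending it.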